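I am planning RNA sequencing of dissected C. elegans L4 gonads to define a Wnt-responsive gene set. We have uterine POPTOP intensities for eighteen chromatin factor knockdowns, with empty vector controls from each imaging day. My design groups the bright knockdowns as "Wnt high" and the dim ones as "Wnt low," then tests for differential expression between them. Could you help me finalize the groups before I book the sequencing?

Your group labels need independent support. In the L4 somatic gonad, multicopy POPTOP can follow nuclear POP-1 upward, and losing the activator LIT-1 increases it two- to threefold. Your "high" group could mix stronger signaling with failed POP-1 export, canceling or reversing real expression differences.

1. Test the reporter locally, since not every lab sees the same behavior. Look for about tenfold dimming with sys-1 RNAi and brightening in a temperature-sensitive lit-1 mutant shifted one day before imaging. Use your exact tissue and stage, as embryos can respond oppositely.
2. Subtract background and divide by the corresponding same-day control value. Let control scatter determine the cutoffs, and rename the groups "reporter up" and "reporter down."
3. Combine each bright clone with a pop-1 or sys-1 fragment in one vector. The extra signal should be lost, although passing this test does not make a sample Wnt high.
4. Photograph GFP::POP-1 and LIT-1::GFP in the uterus. Elevated nuclear POP-1 with reduced LIT-1 suggests poor export, which whole-animal blots may miss.
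5. Score seam cell number after maternal feeding, using milder RNAi for essential factors. Against the normal 16 per side, a deficit suggests unsignaled anterior fates, and around 35–45 suggests lost POP-1 repression.
6. Determine the posterior/anterior nuclear GFP::POP-1 ratio in seam sisters. About 0.75 is typical, and values near 1 indicate lost asymmetry. Read this with the counts, which fall with either LIT-1 depletion or overexpression.
7. Rebuild the groups from localization and fate. This matters most. A bright knockdown with surplus nuclear POP-1 and too few seam cells may belong in your low group. Omit uncorroborated knockdowns from the contrast.

Treat the resulting genes as candidate targets, because the seam is only a proxy for the gonad. Also avoid using brightness as a POP-1 measurement in your model. The association is correlative, SYS-1 could contribute, and depleting LIT-1's export partner WRM-1 slightly dims the reporter.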